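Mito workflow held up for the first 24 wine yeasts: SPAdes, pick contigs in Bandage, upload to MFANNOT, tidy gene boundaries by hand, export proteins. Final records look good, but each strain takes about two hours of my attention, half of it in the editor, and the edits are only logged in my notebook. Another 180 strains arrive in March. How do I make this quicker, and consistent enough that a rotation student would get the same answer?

Turn your hand edits into scripted rules, using the 24 finished strains as the test set. Build a Snakemake pipeline with pinned versions: GetOrganelle in fungal mitochondrial mode to replace contig picking, containerised MFannot with code 4 for coordinates, then boundary correction by alignment to your curated exons. Match exons individually, because cox1 and cob introns vary between strains.

Translate and export separately with code 3. Running MFannot itself under code 3 allows false upstream AUA starts, so if your notebook edits often move starts downstream, this should save editing time.

Have the pipeline flag incomplete assemblies, missing genes, non-AUG starts in core genes, internal stops and unusual protein lengths. Review only flagged strains, keeping SPAdes and Bandage as the fallback. Record remaining edits in a version-controlled table (strain, feature, coordinates, reason) that the pipeline applies.

Before March, confirm that it reproduces your 24 records, withholding each strain from its own reference set. Then have the student run five independently. Wherever you disagree, you need another written rule.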